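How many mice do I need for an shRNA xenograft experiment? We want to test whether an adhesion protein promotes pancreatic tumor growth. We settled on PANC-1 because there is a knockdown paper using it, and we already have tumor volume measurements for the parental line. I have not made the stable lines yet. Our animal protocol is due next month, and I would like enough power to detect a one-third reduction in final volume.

Your calculation assumes that PANC-1 has enough of this protein for its removal to matter. If it does not, the expected on-target effect is about zero and no group size will help. A knockdown paper is weak assurance, because normalized qPCR conceals a faint baseline and a band may belong to another protein. Settle the model before requesting animals.

1. Collect untreated or vehicle PANC-1 profiles from several RNA-seq studies on unrelated questions. These were not published for anything they show about your gene. Record questionable identities and treated controls.
2. Convert your gene and TBP, a modestly expressed reference, to parts per million: 1,000,000 × value / summed protein-coding values. Mixed units allow only order-of-magnitude comparisons, and zeros count only when modest genes are readily detected.
3. If the gene keeps falling below about one, plan around a different line. That consistency deserves more weight than the paper, although it does not prove the paper wrong. Some scarce transcripts do function.
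4. Compare your stock with candidate lines by intron-spanning qPCR, including a positive control and reactions without template or reverse transcriptase. Use 2^−(Ct gene − Ct TBP). Mid-thirties Cts, or a delay of five or more cycles, are approximate danger signs. Confirm protein with an antibody checked against positive and negative lysates. Test any stored parental tumors with human-specific primers too, since growth in a mouse could induce the gene. Clear expression there overrides public culture data.
5. Build knockdown lines only from cells that pass. Establish protein loss, concordant independent hairpins and rescue with a resistant construct. Overexpression versus empty vector is an option for a negative line, but it cannot show that tumors normally need the protein.

Then estimate animals per group as about 16 × (SD/difference)², for 80% power at a two-sided 5% level, and allow for failed engraftment. If you change lines, you will need a new estimate of the SD.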